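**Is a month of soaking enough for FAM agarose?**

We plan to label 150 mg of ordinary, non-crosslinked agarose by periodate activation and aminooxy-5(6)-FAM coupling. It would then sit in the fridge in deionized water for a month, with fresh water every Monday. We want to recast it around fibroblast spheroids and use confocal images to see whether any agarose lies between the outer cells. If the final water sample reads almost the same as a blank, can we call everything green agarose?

No, that reading wouldn't justify it. It tells you how much dye entered the water, and a solid that lets go slowly can still contain a lot. With FAM, something like a fifth of the signal can remain mobile after three weeks of occasional water changes. The evidence for that amount is thin, so measure your own gel. Any free dye diffusing between your cells could look like the very thing you hope to find.

The deciding test is fluorescence recovery after photobleaching, or FRAP:

1. Recast some material at 1.5% and cover it with your spheroid medium.
2. Focus about 100 µm above the glass and bleach three spots, each 10 µm across.
3. Image each for 500 seconds, continuing with one for up to two hours.
4. Use identical settings on a gel spiked with free dye, which must recover.

You want good bleaching with no recovery in your sample. That establishes immobility, though it doesn't prove a covalent bond.

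I would also swap the month of soaking for this three-day cleanup, which leaves this kind of agarose able to gel and free of detectable mobile dye. Have more than 550 mL acetone ready.

1. Wash your 150 mg with about 100 mL water, 150 mL acetone and 5 mL DMSO.
2. Let it dissolve for 90 minutes in 20 mL DMSO.
3. Bring it out of solution by adding acetone.
4. Rinse the precipitate with about 100 mL acetone and leave it in 200 mL acetone overnight.
5. Rinse with 50 mL water, then 100 mL acetone.
6. Let it air-dry somewhere dark for two days.

It isn't known which step matters most, so do them all. If you can't use those solvents, frequent, stirred, mildly alkaline washes might suffice, and any wash that passes FRAP is acceptable. Should the spots refill after solvent cleanup, try a second round first. Hold off embedding spheroids until they stay dark.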